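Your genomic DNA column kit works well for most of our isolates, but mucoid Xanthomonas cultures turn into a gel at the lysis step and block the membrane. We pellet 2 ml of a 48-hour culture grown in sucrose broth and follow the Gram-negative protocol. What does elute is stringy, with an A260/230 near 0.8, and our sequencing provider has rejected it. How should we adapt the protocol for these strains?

The gel is almost certainly xanthan, which sucrose and long incubation promote, so remove it before lysis.

1. Grow in LB or nutrient broth without added sugar, harvesting 1 ml at an OD600 of 0.5 to 0.8.
2. Resuspend in 1 ml of 1 M NaCl, spin at 12,000 × g for 5 minutes and discard the slime. Repeat until the pellet is compact, then rinse with PBS.
3. Lyse as usual with proteinase K and RNase. If still viscous, double the lysis and binding volumes, including any ethanol, and load in portions.
4. Add an extra column wash and a dry spin, since guanidine carryover also lowers A260/230.

Aim for an A260/230 above 1.8 and quantify by Qubit. For stubborn strains, use a CTAB/NaCl extraction with chloroform.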